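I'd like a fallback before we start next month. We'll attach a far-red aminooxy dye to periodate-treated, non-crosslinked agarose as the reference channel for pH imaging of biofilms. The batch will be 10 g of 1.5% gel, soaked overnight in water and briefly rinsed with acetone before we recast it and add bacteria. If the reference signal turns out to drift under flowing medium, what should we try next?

Your cleanup treats the gel from the outside and leaves its structure intact throughout. Whatever such a structure retains can outlast the washing and then seep away during the experiment.

With that workup, nearly all the far-red signal can still be unbound dye. As flow removes it, your reference falls and the indicator-to-reference ratio climbs, imitating a pH change. Longer soaking is a poor fallback, since even water-soluble fluorescein remains partly free after weeks.

Take the gel apart instead, preferably from the outset. Your batch contains 150 mg of agarose, so rinse it with water, acetone and a little DMSO, and give it about 90 minutes to dissolve in 20 mL DMSO. This breaks the hydrogen bonds, which probably frees the dye. Precipitate with acetone, filter and soak overnight in 200 mL acetone before rinsing and drying. Keep both the dissolution and the soak, because together they leave no detectable mobile dye and their separate contributions are unknown.

Judge the result within a recast gel, whatever the effluent looks like. Photobleach several spots, and repeat the purification if their fluorescence returns.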